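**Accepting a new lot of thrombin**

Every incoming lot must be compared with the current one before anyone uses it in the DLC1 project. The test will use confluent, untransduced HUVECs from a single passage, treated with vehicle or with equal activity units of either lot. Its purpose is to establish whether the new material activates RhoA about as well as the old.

Pull-downs miss the basal Rho block caused by DLC1 overexpression in HUVECs. These cells are untransduced, and the assay readily detects their thrombin response, so use it as usual.

1. Treat replicate dishes for 2 minutes, timing them identically because activation changes quickly.
2. Lyse on ice to preserve RhoA-GTP, and save an input sample.
3. Capture active RhoA on rhotekin beads, wash and blot. Divide bound by input RhoA to correct for starting amounts.
4. Accept the new lot if its rise over vehicle is comparable to that of the current lot.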